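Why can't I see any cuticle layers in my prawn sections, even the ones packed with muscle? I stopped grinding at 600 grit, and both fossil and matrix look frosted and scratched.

Your surface is almost certainly still too rough. The scratches and pits left by 600 grit are coarser than the cuticle layers and scatter the light, which is why the matrix looks frosted too.

To check, wet the surface or add glycerine and a coverslip. Some detail should appear straight away. Then finish the polish:

1. Seal porous or crumbly material with low-viscosity epoxy so the cuticle doesn't pluck out.
2. Grind wet on P1200 and then P2500 paper over glass, for a minute or two each. Go gently if these are already thin sections.
3. Polish with 6, 3 and 1 micrometre diamond for about three to five minutes each, on separate hard, napless cloths to keep the edges flat.
4. Wash thoroughly between stages, and move on only when the previous scratches have gone. The dry surface should end up reflecting a lamp sharply.
5. Examine at 200 to 400 times, using reflected light for blocks, or transmitted light with the condenser diaphragm partly closed for sections about 30 micrometres thick.

If layers still don't show, check that the cut crosses the cuticle squarely. Then try etching a spare piece in 5% acetic acid for five to ten seconds, or use backscattered SEM. Only then would I suspect that mineral replacement has erased them, which can happen even where muscle survives.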